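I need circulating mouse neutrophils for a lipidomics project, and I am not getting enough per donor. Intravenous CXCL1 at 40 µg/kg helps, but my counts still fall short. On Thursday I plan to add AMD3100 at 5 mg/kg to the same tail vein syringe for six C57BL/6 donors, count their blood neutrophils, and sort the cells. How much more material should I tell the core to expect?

The usual shortcut is to combine two individually tolerated doses in one injection, but with this pair it can quickly kill your donors, even wild-type ones. Prepare separate syringes and give CXCL1 intravenously 20 minutes after AMD3100, a spacing that mice have tolerated.

Make Thursday a small pilot. Findings vary among labs, and the limited evidence leaves the risk in unirradiated donors unquantified, so verify that yours tolerate the staggered schedule by your routes. Set humane endpoints beforehand and stay with the animals after CXCL1. If any becomes distressed, halt and review the doses, routes and gap.

Include single-agent donors with time-matched vehicle injections. Count neutrophils before treatment and one, two and three hours after the second injection, then schedule future harvests at the peak. Record absolute counts as well as each count divided by its donor's baseline.

Tell the core to expect at most about double your present yield. The effects are roughly additive, reaching about 10 to 14 times baseline against about eight for CXCL1 alone.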